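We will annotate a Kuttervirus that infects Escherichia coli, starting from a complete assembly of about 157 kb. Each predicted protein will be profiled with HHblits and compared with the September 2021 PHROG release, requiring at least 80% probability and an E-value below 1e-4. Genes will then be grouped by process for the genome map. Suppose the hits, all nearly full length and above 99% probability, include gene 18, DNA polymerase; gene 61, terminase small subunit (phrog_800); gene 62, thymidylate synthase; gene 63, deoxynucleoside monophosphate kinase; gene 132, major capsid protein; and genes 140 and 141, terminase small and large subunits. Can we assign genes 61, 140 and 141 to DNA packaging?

Your hits comfortably exceed the thresholds, and their near full-length coverage makes chance matches or a single shared domain unlikely explanations. With a complete assembly, a duplicated contig fragment isn't a serious concern either. But those scores establish membership of a protein family. The functional name is attached to that family separately, often by transfer from a few annotated members, and a wrong name is passed on just as confidently as a right one.

Genes 140 and 141 have independent support. They form the expected adjacent pair of small and large subunits, and lie near the major capsid gene, where you would expect the packaging machinery in this kind of phage.

Gene 61 has no such support. It would be a second small subunit, about eighty genes from the large one, in a genome that already has a convincing partner for it. Phage modules can be split, so distance alone would not rule it out, but its neighbours suggest another job. It sits directly beside a thymidylate synthase homologue and a deoxynucleoside monophosphate kinase. As I recall, kutterviruses carry hypermodified thymidines derived from hydroxymethyluracil, and enzymes with these two annotations can supply the precursor. Gene 61 could therefore belong to a nucleotide or DNA modification cluster. That is an inference from context, and I can't confirm what evidence lies behind the phrog_800 label in that release. Repeating the search against the same database would only return the same name.

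I would assign 140 and 141 to DNA packaging, but leave 61 out, because there is a substantial risk that its family is mislabelled. Show it as function unknown, noting the phrog_800 match and its neighbours, and compare its profile or predicted structure with experimentally characterised proteins before giving it a process.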